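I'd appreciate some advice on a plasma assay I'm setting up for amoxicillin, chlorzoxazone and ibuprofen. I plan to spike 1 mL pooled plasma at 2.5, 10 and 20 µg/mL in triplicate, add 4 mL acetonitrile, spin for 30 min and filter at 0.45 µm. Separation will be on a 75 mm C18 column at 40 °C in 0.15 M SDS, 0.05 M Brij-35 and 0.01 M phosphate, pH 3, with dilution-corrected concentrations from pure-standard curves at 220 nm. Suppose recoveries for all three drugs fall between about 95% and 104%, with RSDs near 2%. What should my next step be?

I start with the drugs in plasma, where ibuprofen in particular is bound to albumin. Four volumes of acetonitrile should release it, but some drug, especially polar amoxicillin, could stay in the pellet or on the filter. Recoveries of 95–104% against pure standards leave room for only small losses, and volume changes from mixing and protein removal should amount to just a few percent.

The filtrate then carries about 0.5, 2 and 4 µg/mL onto the column, along with plasma components that absorb at 220 nm. Could one of those be masking a loss? A fixed background would inflate the lowest spike eight times as much, proportionally, as the highest. With all levels near 100%, I doubt it matters in this pool.

I also wonder about amoxicillin hydrolysing while it waits. The recoveries show that little is lost during this preparation, although they say nothing about longer storage.

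I would accept the extraction and pure-standard calibration over 2.5–20 µg/mL and move on to full validation. That means checking blank and spiked plasma from about six individual donors, between-day accuracy and precision, quantification limits, and bench, autosampler, freeze–thaw and frozen stability, before running real samples.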